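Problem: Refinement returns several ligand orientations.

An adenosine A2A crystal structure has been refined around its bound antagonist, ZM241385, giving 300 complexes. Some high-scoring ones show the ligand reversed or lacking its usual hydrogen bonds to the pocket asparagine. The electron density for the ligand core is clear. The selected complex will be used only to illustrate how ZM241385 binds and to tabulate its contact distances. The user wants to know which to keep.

Filter on the crystal pose as usual. Such filtering causes trouble when the pocket will be emptied and used to screen other compounds, because an oddly placed ligand can leave a useful cavity. That job calls for benchmarking models with diverse interaction fingerprints.

Here the product is a description of this ligand's own binding, so agreement with experiment is the right test. Reject reversed poses, require the observed hydrogen bonds, and keep a low-RMSD complex with sound geometry. Check it against the density and deposited coordinates before reporting distances.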